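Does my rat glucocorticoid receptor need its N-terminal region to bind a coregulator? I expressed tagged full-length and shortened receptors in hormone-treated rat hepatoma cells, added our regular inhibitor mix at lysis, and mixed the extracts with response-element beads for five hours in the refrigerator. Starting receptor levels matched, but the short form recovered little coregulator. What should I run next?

Find out whether the short receptor survives those five hours. Regular mixes leave proteasomes largely uninhibited, so a truncation can vanish despite refrigeration and resemble a poor binder.

Repeat with fresh MG-132 (20 µg/mL) plus your mix in all extracts and binding buffers, alongside a DMSO-only set, since protection is unproven for your receptor. Tag blots of whole reactions, including beads, should show ending signals close to starting ones.

Only then compare bound/input coregulator, background subtracted, because constructs can shift its abundance. Use a response element whose configuration supports recruitment.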